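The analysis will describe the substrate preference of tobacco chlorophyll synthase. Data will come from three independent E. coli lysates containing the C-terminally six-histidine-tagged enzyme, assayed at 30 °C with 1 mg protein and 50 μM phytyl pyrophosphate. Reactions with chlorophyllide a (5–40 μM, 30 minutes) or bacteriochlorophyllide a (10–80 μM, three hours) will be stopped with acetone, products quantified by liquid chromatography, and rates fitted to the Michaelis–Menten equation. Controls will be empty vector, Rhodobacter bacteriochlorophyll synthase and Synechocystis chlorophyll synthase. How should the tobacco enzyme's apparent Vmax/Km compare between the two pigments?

Your chromatography detects pigment that has gained a phytyl tail and therefore elutes much later. Chlorophyll a absorbs near 665 nm and bacteriochlorophyll a near 770 nm, so retention time and spectrum together identify the ring that was esterified. Chlorin contaminants or oxidation products in the bacteriochlorophyllide could be esterified over three hours, but they would not match the Rhodobacter product at 770 nm. E. coli makes neither pigment, so if the tobacco enzyme had no such activity, that position would look like the empty-vector trace.

Could the tag or bacterial membrane create an activity the native enzyme lacks? Either could change the amount of active enzyme, but that cancels when you compare pigments within a lysate. Changing the preference substantially would require altering a pocket within the membrane, which six terminal histidines are unlikely to do. A blank Synechocystis reaction with bacteriochlorophyllide would also argue against a general host effect.

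The unequal incubations matter somewhat more. Loss of enzyme, pigment or phytyl pyrophosphate over three hours could understate the slower reaction, perhaps by roughly twofold, which a short time course would reveal. That would affect the exact ratio without reversing a large preference.

The two pigments share the propionate that is esterified, but bacteriochlorophyllide has a reduced B ring and an acetyl in place of the C3 vinyl. Chlorophyll synthases discriminate strongly against these changes, although they are homologous to bacteriochlorophyll synthase, and strict exclusion by the cyanobacterial enzyme need not extend to a plant enzyme.

I would expect apparent Vmax/Km to be much higher for chlorophyllide a, as a rough estimate by two orders of magnitude or so, with weak bacteriochlorophyllide turnover that you should treat as real if the peak matches. Compare rates per minute per milligram. If the weak reaction doesn't saturate, use its initial slope against concentration, and if it is undetectable, report a lower bound on the preference.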